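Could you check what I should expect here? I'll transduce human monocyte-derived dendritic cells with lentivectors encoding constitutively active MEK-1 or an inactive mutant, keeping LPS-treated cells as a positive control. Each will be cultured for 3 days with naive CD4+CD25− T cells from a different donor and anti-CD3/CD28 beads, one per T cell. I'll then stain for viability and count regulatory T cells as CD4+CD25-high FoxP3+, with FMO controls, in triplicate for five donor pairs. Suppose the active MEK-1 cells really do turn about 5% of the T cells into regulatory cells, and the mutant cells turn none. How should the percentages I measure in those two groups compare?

Follow the T cells that do not become regulatory. They start CD25-negative, but one anti-CD3/CD28 bead per cell strongly activates most of them, whichever dendritic cells are present. Activated human conventional T cells become CD25-high and many transiently express FoxP3, with day 3 near the peak. They therefore enter your gate without being suppressive. As a rough estimate, they could make up 10–40% of the cells, depending on donor and gating. FMO controls cannot remove them, because their staining is real.

Now follow the true 5%. Some would have fallen in the gate anyway, so against a 25% background they add only about four points. They may also divide more slowly than their neighbours and be diluted. Meanwhile, if they or the MEK-1 dendritic cells dampen activation, the background falls. A drop from 25% to 20% would erase the whole gain. Pairing by donor does not fix this, because that shift comes from the treatment itself.

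You should expect substantial and broadly similar percentages in both groups, rather than 5% against zero. The MEK-1 group may be a few points higher, but it could be equal or lower, and the LPS group will probably score highly too. Add T cells with beads alone to measure the background, and consider omitting the beads, since the allogeneic dendritic cells already provide stimulation. Then rest the cells for several days before assessing persistent FoxP3 and low IL-2 production, and confirm regulatory identity by testing sorted cells for suppression.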